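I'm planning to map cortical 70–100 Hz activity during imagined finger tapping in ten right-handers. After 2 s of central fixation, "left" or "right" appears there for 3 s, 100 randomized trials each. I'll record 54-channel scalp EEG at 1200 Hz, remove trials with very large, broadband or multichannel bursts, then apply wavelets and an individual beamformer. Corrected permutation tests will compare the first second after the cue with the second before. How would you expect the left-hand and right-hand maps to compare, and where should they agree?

Imagined tapping recruits much of the network used for real tapping, so I'd start with a small, focal rise in high gamma over the opposite hand area. It will be weak at the scalp, and probably won't reach significance in all ten people.

Could muscle or eye activity produce those maps instead? Hand muscles are too distant to contribute appreciably at the scalp. Head muscles and tiny saccades do reach this band, and some will survive your rejection step. But both words appear at fixation, giving little reason for lateral gaze shifts, and the beamformer should place most residual activity near the orbits, temples or neck. To mimic the main result, it would have to localize to the hand area and switch hemispheres with the cue, which is unlikely. I just wouldn't read a shared patch beside the eyes as cortex.

Both conditions also involve reading a word, selecting a hand and planning a rhythm, so some real activity should be common to them.

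I'd expect roughly mirrored maps, with right-hand imagery strongest in left sensorimotor and premotor cortex, and left-hand imagery strongest on the right, perhaps more bilaterally in right-handers. They should agree around the supplementary motor area, in parts of premotor and parietal cortex, especially on the left, and possibly in visual cortex shortly after the cue.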